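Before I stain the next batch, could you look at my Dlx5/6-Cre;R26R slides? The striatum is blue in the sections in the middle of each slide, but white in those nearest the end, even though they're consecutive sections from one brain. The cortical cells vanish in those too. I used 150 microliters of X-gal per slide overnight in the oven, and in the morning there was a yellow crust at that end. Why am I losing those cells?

From your description, the staining solution almost certainly dried out at that end, so the cells are probably still there but unstained. The yellow crust is dried ferricyanide, ferrocyanide and buffer salts. Losing both striatal and cortical staining according to slide position, in consecutive sections, rules out a biological explanation.

There are three likely contributors, in this order:

1. The solution evaporated, because 150 microliters is too little for an overnight incubation in a dry oven. I would immerse the next batch in a sealed slide mailer or Coplin jar at 37°C in the dark. To save reagent, you can instead use 400 to 500 microliters per slide in a sealed box lined with wet towels.
2. The shelf or tray slopes, draining liquid from the high end. Suspect this if the white ends all pointed the same way in the oven. Check with a spirit level, and level the tray.
3. The solution never covered the end sections properly, or it wicked away. Draw a hydrophobic barrier around the sections, keep them a few millimeters from the edges, and raise the slides on rods so that they touch neither the towels nor each other.

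To confirm it before committing the batch, stain one spare slide by immersion, using your usual solution with 1 mg/ml X-gal. The striatum should turn blue from end to end. Check the oven with a thermometer too. If the end sections stay white despite immersion, check that your fixative and washes cover the whole slide evenly.

You may be able to rescue the existing slides if they haven't been postfixed or dehydrated. Soak off the crust in PBS with 2 mM magnesium chloride, then restain in fresh solution. Drying in concentrated salts may have killed the enzyme, in which case try a beta-galactosidase antibody or use an adjacent series. Leave the affected sections out of any cell counts, even if some color returns, because faint cortical interneurons will be undercounted.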